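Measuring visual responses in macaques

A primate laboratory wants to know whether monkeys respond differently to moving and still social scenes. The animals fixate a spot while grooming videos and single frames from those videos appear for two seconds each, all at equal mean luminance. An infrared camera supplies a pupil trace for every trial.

Each trace combines a response to light with a response to the particular stimulus, and these overlap in time. Categories can diverge within 350-500 ms, so discarding the first second can erase a transient difference.

Average baseline-corrected diameter over the entire presentation. Also fit diameter = a + b × time at about 400-650 ms and compare slopes within animals, since negative slopes reveal constrictions that means conceal. These timings come from sparse human evidence, so check them in pilot recordings. Attribute differences to perception only after controlling for contrast and spatial frequency.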